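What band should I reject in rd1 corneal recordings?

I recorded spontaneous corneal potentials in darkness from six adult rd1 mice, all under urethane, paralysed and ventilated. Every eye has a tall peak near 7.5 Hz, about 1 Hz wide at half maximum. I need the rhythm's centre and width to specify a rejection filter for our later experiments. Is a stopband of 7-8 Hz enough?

That stopband would be too low and about 4 Hz too narrow, because urethane slows and sharpens the rd1 rhythm. Record again under intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), with scheduled top-ups and no benzodiazepines. Expect a peak at 10-15 Hz, about 5 Hz wide, consistent in frequency with isolated retina. This holds even with paralysis and ventilation. Centre the filter on the median across your new recordings and make it at least 5 Hz wide. The evidence comes from few animals, none awake, so keep the filter tunable.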